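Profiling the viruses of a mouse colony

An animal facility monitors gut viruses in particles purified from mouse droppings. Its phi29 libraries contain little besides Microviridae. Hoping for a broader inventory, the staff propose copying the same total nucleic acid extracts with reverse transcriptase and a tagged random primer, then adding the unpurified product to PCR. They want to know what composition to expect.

Plan for Microviridae to remain dominant. Although omitting phi29 seems to remove their advantage, this procedure, called SISPA, also recovers single-stranded DNA. Reverse transcriptase can copy it, and carried-over primer probably substitutes for a separate second-strand step. The switch therefore neither reliably lowers their share nor verifies it. Support comes from human stool and is inconsistent between laboratories, so test a few mouse extracts first. Add known amounts of single- and double-stranded control DNA, run both preparations, and divide each recovered ratio by the input ratio to estimate the bias.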